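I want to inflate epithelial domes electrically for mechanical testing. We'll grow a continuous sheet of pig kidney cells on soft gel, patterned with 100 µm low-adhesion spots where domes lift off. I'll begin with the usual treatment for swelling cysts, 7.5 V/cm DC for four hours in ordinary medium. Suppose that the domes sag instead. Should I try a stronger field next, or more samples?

Unlike a cyst, each of your domes is continuous with a wide expanse of cells that also feels the field. An input can fill a chamber while shifting its foundations, and then you see only whichever effect wins. More samples won't separate the two, and more input may strengthen both.

With conventional kidney domes, the field sends the monolayer migrating, and the resulting deflation probably reflects failure where dome meets sheet. Your pattern fixes where domes form, but it needn't stop cells from streaming past. I'd suspect the same problem, in which case you might discard a stimulus that works.

Try stopping the sheet. In the one line for which there is evidence, that converts deflation into inflation, even though domes have the opposite polarity to cysts. On flat monolayers on your own gel, titrate the PI3K inhibitor LY294002 until velocity along the field is near zero. Start around 25 µM, as twice that can send cells backwards. Avoid substituting blebbistatin, which relaxes the wall you want to test. Give an hour's pretreatment, keep the drug present, and analyze only domes whose neighbours stay put. If the explanation carries over, these should grow relative to drug-treated shams.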